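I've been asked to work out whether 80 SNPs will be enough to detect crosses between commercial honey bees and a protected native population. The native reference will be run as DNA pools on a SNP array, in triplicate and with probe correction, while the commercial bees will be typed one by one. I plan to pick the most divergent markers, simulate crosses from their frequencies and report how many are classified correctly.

One parental population is known only through pools. In salmon, array pools overstate Fst by about 6% at selected markers despite replicates and probe correction, so I should check before trusting my simulated bees.

I'll type the members of two pools individually at the 80 SNPs and calculate Fst both ways against the same commercial sample. If the pooled value is no higher, my frequencies can stand.

Otherwise, I'll try an unproven but workable precaution. Native frequencies of 0 and 1 become 0.025 and 0.975, or limits suggested by the individual genotypes. For each native frequency f, I draw from Beta(200f, 200(1 − f)) and keep the first value closer than f to the commercial frequency. I want simulated Fst to fall by at least my measured gap, and I'll lower the 200 if it doesn't.

Then I'll simulate crosses with both sets of frequencies. Marker selection brings its own bias, so I also need a run with populations uninvolved in choosing the SNPs. If every run meets our target, I'll recommend the panel. If only unadjusted runs pass, I'll request individual parental genotypes and reassess.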